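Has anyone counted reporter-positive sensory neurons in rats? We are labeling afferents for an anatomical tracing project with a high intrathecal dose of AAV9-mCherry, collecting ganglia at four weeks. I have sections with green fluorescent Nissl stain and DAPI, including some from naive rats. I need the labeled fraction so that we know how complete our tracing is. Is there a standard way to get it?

Nissl images arise from dye binding mainly to ribosomal RNA, so a neuron's visibility depends on its condition. In mice, heavy intrathecal AAV9-GFP expression can leave bright neurons unstained and be accompanied by neuronal loss. I cannot say whether mCherry does this in rats, so check before trusting Nissl outlines alone.

On coded images with red hidden, outline the nucleated Nissl neurons and call their number N. Now reveal unsaturated mCherry and collect any overlooked cells with convincing neuronal form and a nucleus, keeping questionable ones apart. Set one threshold on identically processed naive tissue. If P original cells and A new cells pass, each rat's labeled percentage is 100 × (P + A)/(N + A). Give 100 × P/N as well. Finding neurons without either signal requires another neuronal marker.

Also read neighboring hematoxylin and eosin sections blind for excess mononuclear cells and satellite cell nodules, and compare neuron counts and sizes with naive rats. Lesions mean that your fraction covers survivors and your tracing may lack afferents. With healthy tissue and almost no additions, Nissl outlines suffice.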